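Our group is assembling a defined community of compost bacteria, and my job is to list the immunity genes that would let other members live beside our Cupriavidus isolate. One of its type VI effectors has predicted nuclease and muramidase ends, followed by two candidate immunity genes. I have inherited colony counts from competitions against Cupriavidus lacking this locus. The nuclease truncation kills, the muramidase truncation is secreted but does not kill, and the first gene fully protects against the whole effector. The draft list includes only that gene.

Before I sign off, I notice that every count comes from the producer's own species. Kin can resist a delivered, functional domain even without immunity. If so, the second gene would look useless, although other community members might need it. Neither secretion blots nor catalytic mutants would reveal that. I need a susceptible second species.

First I will express each domain in laboratory E. coli, sending the muramidase to the periplasm with a signal peptide and using the secretion domain alone as a control. Toxicity will show susceptibility, though not delivery.

Next I need a clean attacker, since its other effectors would kill E. coli and mask this one. I will find them by comparing wild-type and secretion-deficient secretomes, then delete them and my effector, keeping immunity and structural genes. The strain must still secrete Hcp yet kill no more than a secretion-deficient mutant. Leftover killing suggests I missed one. If deletions impair secretion, I will inactivate the effectors catalytically.

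That attacker gets an empty vector, the full effector, or either truncation with the whole secretion domain. Alongside a secretion-deficient control, I will verify that each protein is secreted and that the full effector restores killing.

Both E. coli and locus-deleted kin get an empty vector, either candidate, or both. I will start at four attackers per prey cell for four hours on agar, adjust until full effector and empty vector separate clearly, and compare log counts within each species.

A pair is assigned when only one of the genes blocks a truncation. Prey susceptible to both domains should need both genes against the full effector. If the muramidase kills only E. coli, its activity depends on the prey. If it kills neither, I will try other species or conditions. Evidence for such kin resistance is thin, so the list waits for my own plates.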